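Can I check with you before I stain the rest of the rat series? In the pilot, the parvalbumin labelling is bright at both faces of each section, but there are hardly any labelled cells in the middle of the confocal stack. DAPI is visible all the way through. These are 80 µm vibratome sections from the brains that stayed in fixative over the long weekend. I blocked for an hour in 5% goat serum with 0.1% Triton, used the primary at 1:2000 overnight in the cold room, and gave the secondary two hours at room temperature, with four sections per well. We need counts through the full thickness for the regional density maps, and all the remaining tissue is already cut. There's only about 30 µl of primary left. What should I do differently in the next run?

This looks like poor antibody penetration. Overnight in the cold with 0.1% Triton is too little for well-fixed 80 µm sections, while DAPI is small enough to get through anyway. I'd change the run as follows:

- Permeabilise and block for two hours in 5% goat serum with 0.5% Triton, and keep 0.3% in both antibody solutions.
- Give the primary three days at 1:2000 on a shaker at room temperature, with 0.02% azide and the plate sealed.
- Use two sections per 500 µl, moving freely.
- Give the secondary 24 hours, with four 20 minute washes after each antibody.

Test this on a few spare sections first, alongside two variations. In one, add retrieval in 10 mM citrate, pH 6, at 80 °C for 30 minutes before blocking. If that wins, crosslinking from the long fixation was limiting. In the other, use 1:1000, which will help if abundant parvalbumin near the surfaces is soaking up the antibody.

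One well per condition costs just 1 µl in total. Your 30 µl makes 60 ml at 1:2000, enough for about 240 sections, or half that at 1:1000, so check this against your series. Meanwhile, keep the remaining tissue out of fixative, in cold PBS with azide.

Judge the test by plotting cell counts against depth in a region such as cortex. You want a flat profile, apart from some loss right at the cut faces. Since the far face is already bright, imaging depth isn't your problem.

If the middle stays empty, extend the primary to five to seven days with retrieval and try a Fab fragment secondary. The last resort is an optical disector within the evenly labelled depth, since full-thickness counts would underestimate density. Use the winning protocol on all the brains, including any fixed for less time.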